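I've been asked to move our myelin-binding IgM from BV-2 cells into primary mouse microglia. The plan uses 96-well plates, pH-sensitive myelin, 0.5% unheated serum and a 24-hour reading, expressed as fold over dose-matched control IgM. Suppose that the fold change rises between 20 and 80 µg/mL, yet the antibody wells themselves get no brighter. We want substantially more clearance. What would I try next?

Before reaching for a higher dose, I should notice that my titration changes two things at once: the treatment and its yardstick. A quotient grows just as readily when its bottom half shrinks, so a comparator with activity of its own can manufacture a whole dose response.

With flat antibody wells, that would mean my control wells were dimming. Isotype IgM can indeed hold 24-hour myelin uptake below basal levels, particularly in primary microglia. That knowledge rests on a single product, and the mechanism is unknown, so I can't borrow a correction. But I could waste months optimising an antibody that does nothing. Alternatively, it might work and already be saturated, and these wells can't tell me which.

My next run would therefore add cells and myelin in matched buffer alone to every plate, keeping both doses of both antibodies. I'd image every two hours, take areas under the curves, and test each antibody's vehicle-normalised dose slope against zero. From three or more independent preparations, I'd report test/vehicle, control/vehicle and test/control, with intervals from their logs. If the control sagged, I'd try a second nonbinding IgM. Only a test/vehicle interval above 1 would count as more uptake, with test/control then deciding specificity.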